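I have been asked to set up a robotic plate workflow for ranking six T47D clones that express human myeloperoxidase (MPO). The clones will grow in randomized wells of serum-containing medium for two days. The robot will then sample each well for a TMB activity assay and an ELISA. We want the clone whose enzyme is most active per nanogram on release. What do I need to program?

I can't simply program a harvest. Hydrogen peroxide in the medium permanently inactivates MPO despite serum, and my ELISA would count the dead enzyme, so I could end up ranking damage. Catalase during growth prevents nearly all of that.

The dose needed isn't settled, so I'll start every well at 0.5 µM, schedule fresh catalase medium at 24 hours, and harvest at 48 hours with another 50 nM. Catalase would also consume my assay's peroxide. I'll therefore have the robot capture MPO on antibody-coated plates and wash before dispensing TMB, with separate wells for antigen.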